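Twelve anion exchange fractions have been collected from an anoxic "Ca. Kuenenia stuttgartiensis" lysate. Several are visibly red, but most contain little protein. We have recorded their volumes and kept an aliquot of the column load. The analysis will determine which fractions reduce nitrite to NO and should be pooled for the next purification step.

Every vial will be incubated without agitation under a large headspace. Anion exchange can cost two-thirds or more of the activity, so further losses could make useful fractions seem empty. Headspace helps, probably through NO removal, but shaking for the same purpose has been associated with slower rates. As that observation has little documentation, we will revisit the choice if shaken aliquots of the load outperform stationary ones after correction with their respective blanks.

Each 20 mL vial will receive 50 µL of fraction in a 0.3 mL anoxic reaction. Final concentrations will be 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite, added last. Sealed vials will rest at 30 °C, protected from light, with nitrite determined hourly for four hours.

Linear consumption rates, less the enzyme-free rate, will guide pooling. Total fraction activity will be compared with the load, assayed at 40 µg protein/mL. The pool's products will be verified by GC-MS with ¹⁵N-nitrite.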